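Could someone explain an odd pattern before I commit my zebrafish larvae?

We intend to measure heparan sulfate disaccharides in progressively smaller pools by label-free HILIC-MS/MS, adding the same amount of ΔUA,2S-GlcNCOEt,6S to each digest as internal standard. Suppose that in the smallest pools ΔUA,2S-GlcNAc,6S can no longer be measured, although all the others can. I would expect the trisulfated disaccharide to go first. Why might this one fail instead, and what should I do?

Best answer: This disaccharide can become unmeasurable ahead of the others in such an assay, even with pure standards in solvent, so the pattern needn't reflect zebrafish biology. The evidence is limited, and the size of the gap isn't established.

The likely cause is background from the internal standard. Whenever a constant spike adds signal to an analyte's channel, that signal dominates at sufficient dilution, hiding the analyte or inflating its apparent amount. Carry-over and system contamination are also possible. Your standard closely resembles the affected disaccharide, but resemblance hasn't been shown to be the reason. Your spike's purity and amount might change the picture, so test your own method.

Before any concentrated standard, inject the following, ideally in triplicate.

1. Run a solvent blank.
2. Run the internal standard alone at its working level.
3. Run a mixture giving 0.025 pmol of each disaccharide per injection, without the spike.
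4. Run that mixture with the spike.

Then look at every analyte's channel.

If only the spiked blank has analyte signal, the first things to try are a smaller spike, which may cost precision, another lot or different transitions. Rerun the blanks to see whether the change helped. If both blanks have signal, search for carry-over or contamination.

If both are clean but adding the spike weakens the analyte, suspect ion suppression. If they are clean and the analyte is weak even unspiked, turn to sulfate loss, adducts, adsorption and poor ionisation. Clean blanks and a measurable spiked low standard mean you can keep the method.

Repeat both blanks with each new lot. Should background remain, subtraction will remove a stable bias but leave its noise. In that case, set reporting limits from replicate spiked blanks, and report this disaccharide as not detected in any pool where it sits at blank level.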